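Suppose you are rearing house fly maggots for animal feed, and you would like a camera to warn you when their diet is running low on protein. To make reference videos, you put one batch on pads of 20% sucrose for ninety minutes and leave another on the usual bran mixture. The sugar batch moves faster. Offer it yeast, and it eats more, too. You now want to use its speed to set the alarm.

What would that alarm be detecting? You took away protein, but you also sat those animals in a syrup that can draw water out of them. Fruit fly larvae treated this way drink about twice as much, and a quarter of an hour on water settles their crawling, with no protein at all. So your camera might call for more feed when the maggots need a drink. And the yeast? It tells you what they want to eat. It cannot tell you why they hurry.

We shouldn't assume house flies behave identically, so ask them. Split the sugar batch. Give half fifteen minutes on plain water, keep half on sugar, and film both beside the fed batch. Rinse them all quickly and equally, or you will have watered everyone. Measure drinking with dyed water, too.

If water alone slows them to normal, suspect thirst and drop those videos as your protein reference. If some extra speed remains, give protein back and see whether that removes it. Always restore one thing, then remeasure the very behavior you hope to explain.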